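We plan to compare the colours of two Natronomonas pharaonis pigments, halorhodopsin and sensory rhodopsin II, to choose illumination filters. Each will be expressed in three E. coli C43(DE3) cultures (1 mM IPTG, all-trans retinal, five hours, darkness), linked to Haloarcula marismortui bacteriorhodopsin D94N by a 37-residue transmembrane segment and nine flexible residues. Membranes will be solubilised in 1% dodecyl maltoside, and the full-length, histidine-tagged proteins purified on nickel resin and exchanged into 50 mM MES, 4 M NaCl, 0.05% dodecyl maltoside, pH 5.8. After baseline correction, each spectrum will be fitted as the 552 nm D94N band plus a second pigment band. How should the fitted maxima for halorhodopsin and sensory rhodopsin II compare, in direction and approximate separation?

The spectrophotometer will see every retinal chromophore in the fusion, so I am really asking what remains once the 552 nm band is accounted for. If a target failed to bind retinal, I would see essentially the D94N spectrum alone, with a negligible or unstable second component. Full-length purification should give comparable amounts of both pigments if both fold, and E. coli contributes no bacterioruberin. Free retinal and contaminating cytochromes absorb mainly around 380 to 420 nm, too far away to imitate either target.

Could the tag distort the targets' colours? Each retinal is buried within its own seven-helix bundle, while the extra transmembrane segment preserves the target's orientation and the flexible residues limit strain. I could imagine shifts of a few nanometres, but changing this comparison would take tens. Halorhodopsin's colour also depends on chloride, but 4 M NaCl saturates its binding site, and pH 5.8 leaves the sensory rhodopsin II counterion largely deprotonated.

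I therefore expect halorhodopsin at about 575 to 580 nm and sensory rhodopsin II near 498 nm, putting halorhodopsin roughly 80 nm to the red. Its band will merge with D94N into one broad peak, so I would choose filters from the fitted maxima: yellow for halorhodopsin and blue-green for sensory rhodopsin II.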